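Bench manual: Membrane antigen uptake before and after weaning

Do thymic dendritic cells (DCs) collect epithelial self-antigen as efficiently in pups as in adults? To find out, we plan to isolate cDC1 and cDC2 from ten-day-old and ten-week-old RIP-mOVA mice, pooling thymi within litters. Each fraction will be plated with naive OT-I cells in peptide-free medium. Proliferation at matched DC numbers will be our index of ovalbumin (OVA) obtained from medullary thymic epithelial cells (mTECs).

Establish which fractions contain Ova RNA before using that index. In RIP-mOVA, routine RT-qPCR picks up the transcript in several kinds of medullary antigen-presenting cell, despite the expectation that only mature mTECs express it. A DC making its own OVA would also stimulate OT-I cells.

1. Collect mature mTECs and every fraction you intend to plate, from both pups and adults. One age cannot vouch for the other.
2. Measure Ova by routine RT-qPCR, together with an epithelial marker, because a few contaminating mTECs can make DCs look positive. Run no-reverse-transcriptase and nontransgenic controls to expose genomic DNA and spurious amplification.
3. When mature mTECs alone amplify and the negative controls stay blank, skip strand testing and plate the cells. Stimulation by transcript-negative DCs then demonstrates uptake, while leaving its source unidentified.
4. When DC signal is too strong for contamination to explain, try strand-specific RT-qPCR for sense and antisense RNA, since only sense RNA encodes OVA. Add a no-primer reverse transcription control, because self-priming can blur the distinction.
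5. Follow this with in situ hybridization for sense Ova alongside DC and epithelial markers, to identify the expressing cells. Be prepared for steps 4 and 5 to be inconclusive, as their ability to settle this signal is unconfirmed.

Why would a supposedly epithelial transgene give signal in other cells? The cause is not known. It could be antisense transcription, which routine RT-qPCR counts along with coding RNA, or those cells could really express OVA. In sections, sense Ova is found in scattered medullary cells, as expected of mature mTECs, but that leaves room for expression in DCs.

For any transcript-positive DC fraction, make no uptake claim until sense expression is ruled out. RIP-OVAhi does restrict the signal to mature mTECs, but its OVA is secreted, so switch only if the project can do without a membrane antigen.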